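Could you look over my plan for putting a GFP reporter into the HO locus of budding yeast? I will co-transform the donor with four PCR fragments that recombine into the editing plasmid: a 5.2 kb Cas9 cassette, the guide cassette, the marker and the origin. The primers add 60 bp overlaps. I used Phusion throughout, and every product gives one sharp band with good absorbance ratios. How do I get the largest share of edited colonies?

Your Cas9 piece exceeds 3–4 kb, and its assembly depends on its last 60 bases at each end. Long PCR products can have incomplete ends, and a missing overlap changes the length by only about 1%, which your gel and absorbance readings cannot detect. Yeast may then close the marker and origin without Cas9 and grow unedited.

1. Order primers of about 20 nucleotides matching the outermost bases of every overlap. Your tailed primers would rebuild missing ends, so leave them out.
2. Re-amplify each purified, diluted fragment alongside a no-template control and, if available, a correctly assembled plasmid.
3. If the plasmid amplifies and a fragment fails, remake that fragment from its original template with another polymerase, such as PrimeSTAR GXL, and retest. If both fail, troubleshoot the reaction.
4. Transform about 50 fmol of each passing piece with 500–1000 ng of donor, then score the fraction edited.

Accept the lower fidelity, but sequence any plasmid you keep. The evidence for this problem is narrow, so retain Phusion wherever its products pass.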